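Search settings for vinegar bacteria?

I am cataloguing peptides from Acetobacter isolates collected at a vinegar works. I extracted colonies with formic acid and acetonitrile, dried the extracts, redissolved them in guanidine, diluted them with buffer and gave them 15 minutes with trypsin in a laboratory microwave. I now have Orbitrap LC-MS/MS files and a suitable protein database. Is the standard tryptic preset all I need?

Best answer: Change the missed-cleavage limit from two to five. Such a brief, hot digest can leave most peptides only partly cut, and the preset never scores sequences with three or more uncut sites. Expect roughly two to three times as many peptides at 1% false discovery rate (FDR).

Your identification list cannot reveal what was excluded, so look at the raw files. Calculate M = z × (m/z − 1.0073) for every fragmented precursor. A thorough digest puts the great majority below 3,000 Da, while yours may have about half above it.

Allow masses up to about 6,000 Da, with length and charge limits wide enough for your precursors. Search a few files at two, three, four and five missed cleavages, changing nothing else, and go higher if counts keep rising. Use the smallest limit near the plateau for every isolate. Confirm that the new matches contain the extra sites and score well clear of decoys.

The evidence for the size of this gain covers few species, so let those searches settle it for Acetobacter.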